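Dear student,

Anyone identifying protein–RNA crosslinks by mass spectrometry would assume that an enzyme leaving one phosphate per nucleotide calls for a search with one phosphate per nucleotide. But the dominant product can have a second, perhaps left when a longer fragment breaks. The software, never given that mass, passes over it.

Listeria screening has a similar trap. A PCR test identifies a lineage by one gene, and works nicely on the reference isolate. Near-identical isolates can lack the gene, probably through the action of neighbouring mobile elements, and get thrown away. Each test depends on a feature that some true targets lack.

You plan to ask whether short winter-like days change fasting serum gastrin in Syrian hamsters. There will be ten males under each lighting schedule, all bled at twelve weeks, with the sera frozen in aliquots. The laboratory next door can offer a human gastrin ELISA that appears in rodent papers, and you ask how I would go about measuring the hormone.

With that kit, you too would be seeking a variant with a tool made for something else. Human gastrin is your expected mass or reference isolate, and hamster gastrin may lack what the antibody needs. A seasonal response could then pass unseen. I can't say that it will in hamsters.

In mice, however, a human ELISA can miss even established hypergastrinaemia despite published use. That rests on one kit, and poor recognition is only one possible reason. So please obtain sera from about four hamsters under prolonged, verified acid suppression and four matched untreated animals. Run them first, alongside spikes and dilutions, since recovering added human peptide says nothing about the hamster's own. If the rise is absent or badly compressed, disregard any null and move to a radioimmunoassay, making sure that it passes those same controls.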